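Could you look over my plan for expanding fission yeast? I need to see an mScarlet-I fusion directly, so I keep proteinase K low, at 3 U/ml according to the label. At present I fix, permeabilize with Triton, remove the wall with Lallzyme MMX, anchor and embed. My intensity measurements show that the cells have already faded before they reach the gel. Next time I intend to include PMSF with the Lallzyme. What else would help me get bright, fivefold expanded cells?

Please leave the PMSF out. At such a low proteinase K dose, the protease contaminating Lallzyme apparently does some of the necessary homogenization. Inhibiting it can leave your cells small or misshapen.

Remove the Triton permeabilization instead. It dims the tag itself, and without it Lallzyme costs little fluorescence. Digest walls for two hours at 30°C in citrate/phosphate, pH 5.8, with 1.2 M sorbitol, starting from 100 mg/ml Lallzyme and confirming that for your lot. After anchoring, put 0.05% fresh glutathione in the gel mix to limit radical damage.

Also measure your proteinase K with a casein and Folin assay, because even new stock can fall short of its label. If yours were half active, you would need a nominal 6 U/ml to deliver 3 U/ml. Digest for 30 minutes at 37°C.

Look for fivefold increases in cell width and nuclear diameter, with roughly half the fluorescence remaining. My warning rests on qualitative evidence from one laboratory, but you can test it by splitting a culture and inhibiting only half.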